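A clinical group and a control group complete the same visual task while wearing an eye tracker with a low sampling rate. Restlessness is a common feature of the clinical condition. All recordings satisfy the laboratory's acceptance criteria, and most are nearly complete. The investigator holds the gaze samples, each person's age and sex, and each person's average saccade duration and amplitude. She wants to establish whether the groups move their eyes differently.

**Question 1. Why is it insufficient to compare the groups while controlling only for age and sex?**

Accepted recordings can still differ in how many samples are missing. A slow tracker captures each saccade in just a few samples, so short interruptions can trim, fragment or delete it, with long saccades most at risk. The less well tracked group may therefore seem to make briefer, smaller movements. Because saccades fill little of the recording time, this is possible even when most people lose less than 1%.

**Question 2. What analysis should she carry out?**

Taking each task separately, she should find the percentage of invalid samples in each person's analyzed period. She should test it between groups with a rank-sum test and draw a scatterplot of each outcome against it. She then fits two models to the participant averages:

`outcome ~ group + age + sex`

`outcome ~ group + age + sex + percent_invalid`

The second, with loss as a continuous predictor, is indispensable when the groups lose different amounts. A participant random intercept belongs only in data with repeated rows.

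She should present the two group coefficients and the loss coefficient with confidence intervals. She must also verify that the groups' loss values overlap, since no adjustment can compensate for complete separation. Where a few recordings have great influence, she can refit without them or substitute `log(1 + percent_invalid)`.

**Question 3. If the condition itself causes the loss, should she still adjust, and what may she conclude?**

She should. A path from restlessness through failed tracking to shortened saccades is an error of measurement, even though it starts with the condition. A difference that persists can be called robust to data loss. One that does not should be described as inseparable from tracking quality. That falls short of proving an artifact, because loss may reflect severity and adjustment may absorb a true effect. Correlated predictors also widen intervals, so she should check whether the estimate actually shrank.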